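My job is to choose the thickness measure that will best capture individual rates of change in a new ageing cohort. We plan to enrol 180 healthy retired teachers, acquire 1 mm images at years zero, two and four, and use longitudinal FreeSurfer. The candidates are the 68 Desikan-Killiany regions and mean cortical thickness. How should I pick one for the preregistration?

One candidate is built from all the others, so I need to think about what survives the combining. Anything common to the components stays, while anything peculiar to one fades. That applies equally to true variation and to mistakes of measurement. Whether the composite wins depends on which it loses faster.

If I thought only about local segmentation errors cancelling, I'd put the mean first and promise too much. If I thought only about head motion affecting the entire cortex, I'd put it last and discard a reasonable measure, since true thinning is widely shared too. Argument alone won't give me the balance. Empirically, in healthy adults, the two variances fall by similar proportions, leaving the mean near or a little above the median region.

I'll start from that expectation and calculate for all 69 candidates. Slope variance, S, needs people scanned four or more times over more than four years, with nonlinear age trends, sex and scanner effects removed. Error variance, E, needs rescans days to weeks apart. With both based on percentages, our three visits give a reliability of S/(S + E/8). One dataset's winner may be ordinary in another, so I'll swap source cohorts for both components and choose a measure that holds its place.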